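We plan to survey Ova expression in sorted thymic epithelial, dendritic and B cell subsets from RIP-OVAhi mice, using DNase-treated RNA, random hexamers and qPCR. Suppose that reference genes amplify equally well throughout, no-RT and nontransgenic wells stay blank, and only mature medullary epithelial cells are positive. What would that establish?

Most readers would first suspect genomic DNA, but the blank no-RT wells dispose of that.

A subtler issue is that the assay adds two RNA strands together, and a sum can exaggerate either part. Total iron similarly can overstate the magnetic particles extracted from bacteria, probably because unbroken cells add theirs. In the related RIP-mOVA line, antisense RNA may explain why several subsets, including dendritic cells, test positive.

Such inflation adds positives, however, and cannot hide an expressing population. Here there are no unexpected positives to explain. The line is RIP-OVAhi, and its own survey would show exactly the restriction expected of it.

Strand testing would add little. We can keep the ordinary protocol and report that, among the populations surveyed in this line, detectable Ova RNA is confined to mature medullary epithelial cells.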